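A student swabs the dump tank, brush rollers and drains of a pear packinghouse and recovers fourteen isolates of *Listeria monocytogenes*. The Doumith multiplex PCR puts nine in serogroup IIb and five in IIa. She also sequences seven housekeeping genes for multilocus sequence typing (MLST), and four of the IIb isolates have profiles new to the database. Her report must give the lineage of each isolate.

The four new profiles should be recorded as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)" until their sequences place them. Although IIb usually means lineage I, its marker, ORF2819, also occurs in some lineage III strains. Lineage III can be common in fruit packinghouses, and a novel sequence type (ST) there is reason to suspect it, though not proof. How often the serogroup misleads is poorly known.

First compare each profile with known ones. An established ST keeps its documented lineage. A new ST sharing six alleles with a member of an established clonal complex normally takes that complex's lineage.

A profile differing from every known ST at two or more loci needs a tree. Concatenate its seven sequences, align them with references from all four lineages, and build a neighbor-joining tree. If genomes are available, use core-genome MLST allele differences instead. Assign the lineage with which the isolate clearly clusters, and sequence the genome if support is weak or loci disagree. Where tree and serogroup conflict, follow the tree and list the PCR pattern separately, without inferring a serotype.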